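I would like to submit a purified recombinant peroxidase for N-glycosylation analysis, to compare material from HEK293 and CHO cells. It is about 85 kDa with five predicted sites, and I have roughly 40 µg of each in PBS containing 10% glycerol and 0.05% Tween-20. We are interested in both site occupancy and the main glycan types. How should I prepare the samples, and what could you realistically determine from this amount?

Forty micrograms of each should be enough for both, using glycopeptide LC-MS/MS. The main obstacle is Tween-20, which interferes with MS and is poorly removed by dialysis or spin concentrators.

1. Send the facility the sequence and full buffer composition first. Many prefer to do the cleanup, in which case submit the samples frozen as they are.
2. Check about 1 µg of each by SDS-PAGE and reserve 10 µg.
3. Remove detergent by SP3, S-Trap or a short gel run, then reduce, alkylate and digest. Check that trypsin separates all five sites onto manageable peptides, and add Glu-C or chymotrypsin if needed.
4. Use about 20 µg for intact glycopeptides, which gives glycan compositions at each site.
5. Treat the remainder, without enrichment, with PNGase F in oxygen-18 water to estimate occupancy. Inactivate trypsin first, and include a control without PNGase F for spontaneous deamidation.

Expect approximate occupancy and the main glycoforms at most sites, including high-mannose versus complex types, fucosylation and sialylation. One or two sites may be missed, and percentages are semiquantitative. Linkages generally need extra work, although an SNA lectin blot can show the alpha-2,6 sialic acid that HEK293 makes and standard CHO lacks.

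Have both processed together, and remember that with one batch each, small differences may reflect culture conditions.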